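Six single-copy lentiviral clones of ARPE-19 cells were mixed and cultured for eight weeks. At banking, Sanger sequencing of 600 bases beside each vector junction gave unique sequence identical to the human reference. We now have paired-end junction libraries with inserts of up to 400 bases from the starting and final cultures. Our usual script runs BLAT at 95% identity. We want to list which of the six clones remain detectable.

Use the usual script.

1. Check the flank records. An identity cutoff can erase a clone when its flank differs from the reference, because its reads all share the difference and fail together. These six flanks match exactly over more than the insert length, so that cause is absent.
2. Trim vector, linker and poor-quality bases, because leftover sequence can spoil an otherwise good alignment.
3. Run BLAT at 95% identity. Reads rejected here will mostly be poor reads or artifacts, and the cutoff gives no reason to lose one clone in particular. Removing it would add noise and computing time.
4. Merge positions within about seven bases and match them to the banked coordinates, so that small alignment shifts do not become extra sites.
5. Confirm all six sites in the starting culture, which serves as the routine positive control.
6. List the sites found at eight weeks, and report any others as undetected at this depth. Shear-length counts can understate a large clone's share, but that does not affect whether it is detected.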